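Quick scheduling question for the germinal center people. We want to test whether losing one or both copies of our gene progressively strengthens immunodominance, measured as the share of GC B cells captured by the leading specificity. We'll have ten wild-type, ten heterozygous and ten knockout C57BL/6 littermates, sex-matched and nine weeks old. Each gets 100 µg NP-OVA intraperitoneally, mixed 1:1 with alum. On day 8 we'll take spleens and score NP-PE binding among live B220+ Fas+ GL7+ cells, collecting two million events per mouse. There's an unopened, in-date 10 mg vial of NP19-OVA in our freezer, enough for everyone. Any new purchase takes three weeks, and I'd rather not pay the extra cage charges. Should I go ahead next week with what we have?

The vial is unopened and in date, and thirty mice need only 3 mg, so supply is fine. Day 8 is early but gives established splenic germinal centers, two million events should be ample, and matched littermates take care of the obvious confounders.

What bothers me is the antigen. Heavily haptenated proteins are useful in C57BL/6 mice precisely because they produce a focused, stereotyped response to NP. That suits following one specificity through affinity maturation. Here I need competing specificities, with enough room for the leader to gain share in heterozygotes and gain again in knockouts. With nineteen NP groups per ovalbumin, NP has a large avidity advantage, and modifying that many lysines may also obscure the carrier epitopes that would compete. Wild types could already be near the practical ceiling.

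Would the cells that fail to bind NP-PE provide that room? Perhaps, but some will be NP-specific cells with too little affinity or surface receptor to stain, so the ceiling may lie well below 100%. Ten mice per group cannot rescue a compressed scale. If I were expecting weaker dominance, this antigen would suit me, but I am looking for two successive increases. Similar values across genotypes would be uninterpretable, and I cannot prime these animals again from scratch.

Waiting makes the mice about twelve weeks old, which is immunologically fine, and the cage charges are small beside breeding another cohort. I cannot say that NP19 will saturate the readout, but I am fairly confident the risk is not worth thirty littermates.

I would hold off next week and order a lightly substituted conjugate, around NP3 to NP5. I would immunize the cohort once a few spare wild types show that it gives good germinal centers with NP leading at an intermediate share.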